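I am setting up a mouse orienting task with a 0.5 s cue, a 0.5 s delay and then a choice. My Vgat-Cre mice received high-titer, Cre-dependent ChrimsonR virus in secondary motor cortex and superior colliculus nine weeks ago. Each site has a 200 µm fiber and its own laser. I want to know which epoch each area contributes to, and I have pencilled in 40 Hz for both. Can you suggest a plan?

Start cortex at 10 Hz and colliculus at 20 Hz, using 2 ms, 635 nm pulses at 2 mW from the patch cable tip. Cortical suppression can far outlast channel and synaptic decay, so 40 Hz during the cue could also silence the delay and put the deficit in the wrong epoch. The colliculus may be only partly silenced below 20 Hz.

The evidence for these settings is thin, so check each area with an optrode in awake mice of matching expression time. Try 5, 10, 20 and 40 Hz, with about 20 repeats of a 4 s baseline, a 0.5 s train and several seconds of recovery. In suppressed units, compute one minus the ratio of train firing to baseline firing.

Keep the slowest train that almost abolishes spiking, provided recovery takes only a small part of the following epoch. Go faster if spikes escape between pulses and slower if suppression persists. Adjust power or width if neither works.

Add intertrial illumination as a control, but judge spillover from the recordings. Remember that collicular GABAergic cells can also inhibit distant targets.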